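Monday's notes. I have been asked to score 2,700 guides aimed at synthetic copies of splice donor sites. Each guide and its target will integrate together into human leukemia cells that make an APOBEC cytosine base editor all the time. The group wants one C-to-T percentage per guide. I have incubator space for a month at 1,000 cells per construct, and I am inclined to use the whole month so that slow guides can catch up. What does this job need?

Above all, it needs an earlier harvest. I was assuming that permanent edits can only accumulate, but the percentage also depends on which cells multiply. In these cultures, mean editing falls and replicates agree less from about three weeks after infection. My 1,000-fold coverage will limit drift without stopping selection, so a month would buy me worse data.

I need two separate infections, passaged above starting coverage, with pellets frozen every three or four days, including days 10, 14 and 17. For each harvest I will look at mean editing, replicate correlation at target positions 4–8, and correlation with the other days. I expect days 10–17 to match closely. Later harvests where editing or agreement slips stay out, since adding them would mix in my least reproducible reads.

Next I will remove guides with under 100 reads in any retained sample and sum counts across days within each infection. Three pellets from one flask still make only one replicate. After rechecking agreement, I will merge the infections and hand over edited reads divided by total reads for days 10–17, as percentages.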